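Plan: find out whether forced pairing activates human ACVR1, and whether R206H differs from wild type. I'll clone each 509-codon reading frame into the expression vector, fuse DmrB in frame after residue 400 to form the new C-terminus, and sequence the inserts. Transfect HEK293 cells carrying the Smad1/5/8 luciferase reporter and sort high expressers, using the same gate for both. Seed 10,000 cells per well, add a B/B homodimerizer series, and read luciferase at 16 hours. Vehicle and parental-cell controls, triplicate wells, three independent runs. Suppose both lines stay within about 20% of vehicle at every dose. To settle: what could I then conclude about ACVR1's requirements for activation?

Let's draw the 509-residue receptor and mark our junction. The kinase domain runs from roughly residue 208 to 502. If DmrB follows residue 400 and forms the new C-terminus, we delete 109 residues, including much of the kinase's large lobe. That is structural core, so we should expect both proteins to be catalytically dead, and possibly misfolded.

Could DmrB itself disable the receptor? A tag can interfere, but a small domain on a flexible linker after the intact C-terminus is usually tolerated. That risk is minor beside losing about a third of the kinase.

Now we ask what our comparisons cancel. Wild type and R206H share the truncation, but a defect that abolishes both activities erases any difference between them. Vehicle wells contain the same dead receptor, and parental cells only show background drug effects. Sequencing confirms the intended junction, and sorting confirms expression, but neither establishes function. We would get flat curves whether or not pairing activates intact ACVR1.

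We could therefore conclude nothing about ACVR1's activation requirements, or about whether R206H differs from wild type. We should rebuild both constructs with DmrB after residue 509, removing the stop codon and adding a short linker. Before interpreting B/B, we should confirm surface expression and signaling above parental levels, using BMP6 or BMP7 for wild type and activin A for R206H. Only with functional fusions would a flat curve suggest that this kind of pairing is insufficient.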